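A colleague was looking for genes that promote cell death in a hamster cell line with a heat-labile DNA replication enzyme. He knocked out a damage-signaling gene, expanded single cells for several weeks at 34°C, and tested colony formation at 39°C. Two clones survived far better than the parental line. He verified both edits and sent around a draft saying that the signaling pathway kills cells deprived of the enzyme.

The draft never shows that these clones are deprived of it. Weeks of expansion could have favored variants that retain the enzyme, in both clones, especially if faulty replication raises mutation rates. He should hold both clones, the parent and wild-type cells at 39°C until the parent's enzyme is depleted, then immunoblot with a loading control. If the clones retain it, he should report that and drop the pathway claim for now. If they lose it, he should test whether re-expressing the gene reverses survival and whether another pathway knockout agrees.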